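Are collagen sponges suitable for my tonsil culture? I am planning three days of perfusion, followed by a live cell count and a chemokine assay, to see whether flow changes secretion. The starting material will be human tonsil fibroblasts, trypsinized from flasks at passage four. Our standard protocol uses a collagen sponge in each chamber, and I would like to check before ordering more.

Yes, sponges suit this job. The tonsil cultures that do poorly in them are intact pieces, which are packed with immune cells. Over three days of perfusion those pieces release cells into the medium and become less viable, as adenoid pieces do. For that material, you would switch to 0.5% agarose.

You are starting from a suspension of passaged fibroblasts, so there is no tissue piece with resident lymphocytes to lose. Your cells are adherent, and they need open pores to enter and a surface on which to attach and spread. A collagen sponge supplies both, whereas plain agarose lacks them. The organ they originally came from doesn't change those needs.

Seed the suspension at your normal density, allow the usual attachment period, and perfuse according to your protocol. Prepare static sponges from the same suspension so that you have a reference for the effect of flow. At the end, express chemokine output relative to the live cell count in each condition. Go ahead and order the sponges.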